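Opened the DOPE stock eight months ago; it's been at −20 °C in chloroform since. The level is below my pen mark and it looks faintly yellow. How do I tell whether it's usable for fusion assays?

I'd replace it for fusion assays. DOPE in chloroform should be colourless, and yellowing suggests oxidation, with the products reacting with the amine headgroup. The lower level means solvent has escaped, so the concentration is probably above the label and air has probably got in. Oxidised lipid, lyso-PE and fatty acids all alter fusion and leakage, so you could get convincing curves that are wrong. Topping up to the mark won't undo that.

If you need to test it, let the vial reach room temperature before opening, and compare it with clean chloroform against white paper. Recheck the level then too, since chloroform contracts by about 5% in the freezer.

The quickest useful test is silica TLC. Run 20 to 50 µg in chloroform/methanol/water at 65:25:4, ideally beside fresh DOPE. Stain one plate with iodine and another with ninhydrin. You want one compact spot. A lower ninhydrin-positive spot suggests lyso-PE, material near the front suggests fatty acid, and streaking or residue at the origin suggests oxidation. Discard it for any of these. TLC can miss early oxidation, so a clean plate wouldn't persuade me to trust a definitely yellow stock.

If the colour is doubtful and the plate is clean, measure the concentration by phosphate assay, or dry and weigh an aliquot containing several milligrams. Then compare vesicles made from it with ones made from a borrowed good stock, including a control without the fusion trigger. Matching background, rate and final extent would justify using it for pilot work until the replacement arrives.

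Split the new stock into single-use glass vials with PTFE-lined caps, flush with argon or nitrogen, and store them dark at −20 °C, aiming to use them within about three months. Small sealed ampoules are better if you only need it occasionally. Flag any recent experiments that used the old vial, because their DOPE fraction may have been higher than you calculated.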